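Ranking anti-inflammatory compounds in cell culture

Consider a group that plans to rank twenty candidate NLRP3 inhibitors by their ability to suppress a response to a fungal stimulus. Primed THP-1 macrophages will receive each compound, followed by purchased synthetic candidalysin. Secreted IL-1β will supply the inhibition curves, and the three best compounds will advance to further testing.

Such a ranking is meaningful only if the stimulus acts through the intended target, and here that depends on the stock solvent. The customary aqueous preparation contains microparticles and, at 10 µM, releases IL-1β through NLRP3. Peptide started in DMSO is roughly ten times as cytotoxic, and at 1 µM it releases IL-1β from THP-1 cells independently of NLRP3. A good inhibitor can therefore look effective or useless according to how the powder was dissolved. Which preparation better resembles secreted toxin is unresolved.

Prepare a 1 mM stock with 302 µL of neat DMSO per mg, and aim for about 1 µM in serum-free medium, holding total DMSO at 1%. Since findings are not uniform across laboratories, qualify the lot before screening. Look for particles in water and DMSO preparations at 10 µM under 200× magnification. Then compare three-hour responses at 0.1, 1 and 10 µM, with and without an hour's pretreatment with 2 µM MCC950, including nigericin as a control.

If MCC950 reduces the particle-free response, screen under that condition. Otherwise, rank the compounds against nigericin and make no claim about dissolved candidalysin.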